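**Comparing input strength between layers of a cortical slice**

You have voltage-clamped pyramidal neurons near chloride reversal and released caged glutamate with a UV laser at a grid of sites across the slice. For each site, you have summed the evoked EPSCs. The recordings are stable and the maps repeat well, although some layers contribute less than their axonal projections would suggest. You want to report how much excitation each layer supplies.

Most people first raise the laser power, but that also drives parvalbumin (PV) interneurons harder. These fire first and apparently stop neighboring excitatory cells from spiking. Your clamp cannot recover those missing inputs. GABA-A blockers cause epileptiform activity, and GABA-B blockers leave fast inhibition intact.

**Remedy:** Silence PV cells briefly around each flash.

1. Inject Cre-dependent halorhodopsin (eNpHR3.0) virus into PV-Cre mice 2–4 weeks ahead, and confirm that expression covers the grid.
2. Apply full-field 593 nm light from 7 ms before to 60 ms after each flash, bright enough to abolish evoked spikes in cell-attached PV recordings.
3. Map every neuron with and without this light.
4. Sum EPSCs starting at 3–25 ms, then subtract spontaneous rate × mean amplitude × 22 ms.
5. Report the silenced map and each layer's silenced-to-control ratio.

Ordinary maps may miss around a third of the input, unevenly across layers, so one scaling factor will not fix them. Evidence is limited, so rely on your own ratios. Even silenced maps remain lower bounds.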